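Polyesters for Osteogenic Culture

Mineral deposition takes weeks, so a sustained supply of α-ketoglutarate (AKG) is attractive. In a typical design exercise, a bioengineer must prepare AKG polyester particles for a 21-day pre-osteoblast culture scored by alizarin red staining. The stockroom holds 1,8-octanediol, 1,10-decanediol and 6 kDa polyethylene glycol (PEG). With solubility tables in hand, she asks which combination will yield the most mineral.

Select the diol that the cells tolerate best. Hydrophobic decanediol promises slower hydrolysis, but its particles inhibit differentiation and boost inflammatory cytokines in stimulated macrophages. Octanediol particles instead encourage differentiation while scarcely altering those cytokines. Heat equal masses of AKG and octanediol at 120 °C for 36 hours under vacuum. For greater activity, include PEG at the same mass as AKG and make the particles small, although excess PEG makes the polymer water-soluble. This guidance rests on only two diols, so assay the free diol and the particles in the intended cells.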